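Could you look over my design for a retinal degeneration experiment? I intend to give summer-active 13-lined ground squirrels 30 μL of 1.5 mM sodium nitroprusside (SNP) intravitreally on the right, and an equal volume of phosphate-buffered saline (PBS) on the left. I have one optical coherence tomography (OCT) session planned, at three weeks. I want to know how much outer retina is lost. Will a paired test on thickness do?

Your left eyes are what catch my attention, because they sit opposite 1.5 mM SNP. In these squirrels, expect roughly half of them to be damaged, some faintly and some as badly as the right. A paired test could then show little effect in animals with substantial degeneration.

Add an OCT session before injection, and report each eye's change from it, with the left as an outcome too. Randomize other squirrels to PBS alone. Since loss is patchy, revisit several registered locations from day 14 onward. Before committing the cohort, pilot your dose with half the left eyes uninjected and half given 30 μL of PBS from a dedicated syringe, scanning both sides at baseline and on days 1 and 14.

Why would an eye given only saline degenerate? PBS injection by itself doesn't do this. Most likely SNP's effect reaches the other eye, though we don't know how, or whether that eye must be injected. Book the baseline session, and make the PBS-only animals your comparison group.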